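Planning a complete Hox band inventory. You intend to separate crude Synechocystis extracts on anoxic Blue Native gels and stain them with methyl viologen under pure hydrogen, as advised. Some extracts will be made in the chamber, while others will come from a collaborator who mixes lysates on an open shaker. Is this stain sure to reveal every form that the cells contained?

No. It shows the major forms in anoxic extracts, including the 210 kDa band that benzyl viologen in chamber gas misses. After 30 minutes of shaking in air, however, that band is missing even under pure hydrogen.

Handling comes first. Have your collaborator keep the lysates anoxic, and run the gels with 1 mM DTT.

Use 1 mM methyl viologen under 100% H2, in a sealed vessel flushed at a safely vented station. Copy that combination before changing either part. In air-exposed extract, the dye and gas together reveal a band near 165 kDa that benzyl viologen in chamber gas misses. Stain another piece with 1 mM benzyl viologen under 100% H2, which also shows several faint bands.

To learn whether gas matters for your sample, add a benzyl viologen piece in chamber gas, matching extract, load and time. A band missing under both gases needs another explanation. If the 210 kDa band is missing from a shaken sample, request a fresh anoxic extract before scoring it.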